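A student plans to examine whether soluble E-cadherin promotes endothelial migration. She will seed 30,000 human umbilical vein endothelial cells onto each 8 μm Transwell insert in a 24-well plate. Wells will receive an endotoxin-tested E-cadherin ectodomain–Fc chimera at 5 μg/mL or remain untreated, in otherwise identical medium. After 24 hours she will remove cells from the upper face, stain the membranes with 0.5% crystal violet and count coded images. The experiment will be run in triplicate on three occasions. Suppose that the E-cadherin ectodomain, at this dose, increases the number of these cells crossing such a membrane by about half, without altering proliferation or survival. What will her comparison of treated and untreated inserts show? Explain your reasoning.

I picture an endothelial cell landing on the membrane. It attaches and spreads over an hour or two, finds a pore, and squeezes through over several more. Meanwhile the chimera diffuses through the pores, so any gradient weakens, but the cell stays exposed to it. Once underneath, the cell adheres and remains there to be stained.

Could it be responding to the Fc tag? That would require a receptor able to drive movement at roughly 20 to 40 nM of soluble protein. Resting umbilical vein endothelial cells have little or no classical activating Fcγ receptor, and their FcRn mainly handles IgG in acidic endosomes. I would not expect an appreciable contribution, although an Fc-only well would document that.

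I also wonder whether untreated cells could catch up by 24 hours. That would need most of the responsive cells to have crossed in both groups, but 30,000 cells for this period is an ordinary setup, and usually many remain on top. Altered proliferation and survival are excluded by the premise.

I therefore expect about 1.5 times as many stained cells beneath the treated inserts, for example 150 per field against 100, reflecting the ectodomain's real effect on migration.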